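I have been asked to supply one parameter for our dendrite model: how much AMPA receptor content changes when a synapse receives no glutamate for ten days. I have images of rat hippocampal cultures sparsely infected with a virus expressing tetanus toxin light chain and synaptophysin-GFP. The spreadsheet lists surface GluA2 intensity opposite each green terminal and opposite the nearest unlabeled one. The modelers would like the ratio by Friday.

That ratio assumes the unlabeled terminals release. But the toxin is an enzyme, so expression too low to show GFP can still destroy VAMP2. Many of my denominator synapses could be silent, however strict my cutoff, and the model would inherit too weak an effect. Evidence on how often this happens is thin, so I will stain spare coverslips for uncleaved VAMP2. For the parameter, I need sister cultures infected equally sparsely with toxin or reporter-only virus. I will divide GluA2 at green terminals in the first by GluA2 at green terminals in the second.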